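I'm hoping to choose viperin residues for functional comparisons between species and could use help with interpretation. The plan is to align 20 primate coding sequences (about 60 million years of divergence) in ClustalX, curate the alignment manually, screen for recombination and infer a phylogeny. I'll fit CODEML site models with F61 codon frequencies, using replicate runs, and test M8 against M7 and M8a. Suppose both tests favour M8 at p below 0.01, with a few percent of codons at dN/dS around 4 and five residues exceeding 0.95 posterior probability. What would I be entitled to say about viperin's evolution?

These tests respond to an excess of inferred amino acid changes over synonymous changes at a subset of codons. Without positive selection, M8 could still beat M7 by accommodating neutral sites, but its extra class would sit near dN/dS of 1 and it should not beat M8a. Relaxed constraint alone therefore explains the result poorly.

The codon frequency model affects the estimated opportunities for each kind of change, so it could bias the ratio. It would, however, need roughly a fourfold error to turn neutrality into the observed value. F61 already accommodates unequal codon usage, and primate sequences are similar in composition and far from saturation, so a much smaller shift is likely. A rerun with F3x4 might move borderline residues across 0.95 but should preserve the overall result.

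Misaligned codons or recombination could also mimic repeated substitution, but closely related sequences, manual curation and a clear recombination screen leave little room for either. A single mutation altering adjacent bases could flatter an individual codon, so the strongest candidates are those that change on several independent branches.

The result would be good evidence that viperin has undergone recurrent positive selection at a small fraction of its codons during primate evolution, with the five residues as the best-supported candidates, though probably not the only ones. Conflict with viruses is a plausible explanation, but the analysis identifies neither the selective agent nor any residue's function. Those five are a sound choice for reciprocal swaps between species, compared for antiviral activity at matched expression.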